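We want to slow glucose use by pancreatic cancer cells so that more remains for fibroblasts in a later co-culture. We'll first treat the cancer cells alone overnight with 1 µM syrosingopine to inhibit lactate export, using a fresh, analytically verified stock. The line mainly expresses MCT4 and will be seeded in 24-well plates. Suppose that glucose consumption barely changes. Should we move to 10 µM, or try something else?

People usually suspect degraded compound, but your verified stock makes that unlikely. Consider instead that you are trying to reduce intake by partly obstructing waste disposal. Waste then piles up inside, which speeds its departure through whatever capacity is left. If the machinery tolerates the higher level, intake carries on as before.

Pancreatic glycolysis can be quite tolerant of lactate, and sustained output can survive even a roughly 90% loss of permeability. Unchanged glucose use could therefore accompany a working drug. Going to 10 µM may only take inhibition from about half to about 70%, and can acidify the cells. Since a small fall in intracellular pH slows glycolysis directly, you might gain a modest saving and attribute it to the wrong mechanism. Other labs do see lasting suppression in breast cancer and osteosarcoma lines, so find out how yours behaves.

Before raising the dose, measure permeability at the start and end of treatment. Give cSNARF1-loaded cells 30 mM lactate for five minutes and withdraw it quickly, keeping drug present. The initial rate of pH rise, times intrinsic buffering capacity and divided by internal [H⁺] × [lactate], is the number you need. Compare it with lactate output slopes over 16 hours in strong buffer, tracking intracellular pH at every dose.

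If permeability hasn't fallen, or has recovered, revisit the inhibitor and look for another isoform. If it stays low while flux holds, the cells are compensating, and you should try restricting glucose uptake directly.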